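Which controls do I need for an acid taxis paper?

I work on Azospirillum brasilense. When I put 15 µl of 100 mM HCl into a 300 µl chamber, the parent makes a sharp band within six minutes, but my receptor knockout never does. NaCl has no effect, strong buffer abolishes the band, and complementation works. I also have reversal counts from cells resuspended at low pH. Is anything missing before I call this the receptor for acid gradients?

Scoring a late band and backing it with those controls is the standard route, but it mixes up sensing a gradient with living in acidified medium. Your dose averages nearly 5 mM across the chamber, so titrate your medium to see how far its pH falls. Strong buffer removes both the gradient and the background shift, while salt reproduces neither. Complementation confirms the gene without explaining the defect. Reversals at uniform pH say nothing about direction. Your knockout could pass all these checks and still swim away from acid normally.

Watch it try. Use a microinjection needle releasing 25–100 mM HCl at around 0.4 picoliters per minute, which leaves the bulk unchanged. Take at least three movies per strain, covering five seconds before insertion and 30 after, and normalize swimmer counts near the tip to baseline. Motile, nonchemotactic cells should show no clearing.

Include multiple-receptor knockouts, because redundant sensors can look dispensable individually. Until then, write “required for band formation after bulk acid addition” and leave the role in gradient sensing open.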